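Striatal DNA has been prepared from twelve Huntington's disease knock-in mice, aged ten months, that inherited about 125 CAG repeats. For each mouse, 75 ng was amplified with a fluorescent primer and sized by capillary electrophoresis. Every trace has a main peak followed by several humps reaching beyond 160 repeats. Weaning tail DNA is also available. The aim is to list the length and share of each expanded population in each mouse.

A table read straight from these traces could list chance humps as cell populations. To see why, suppose N copies enter the tube, a fraction e amplifies, and a population holds share f. Its peak descends from about Nef molecules, so counting noise gives a coefficient of variation near 1/√(Nef). With 10,000 copies and a 5% share, that is 4.5% if all amplify, but 45% if only 1% do. Peaks can move and change height at this input, although the evidence is thin and this explanation is unproven.

Since DNA mass cannot reveal e, measure the scatter. Pilot about eight independent PCRs on a few samples to obtain the standard deviation s. A mean has standard error s/√n, so precision d requires n = (s/d)² reactions. Start with at least three to five for every mouse.

Normalize each trace by area, fit Gaussians to its envelope, and match them across reactions. Report mean position, height and area, their standard deviations, and how many reactions showed each peak. If few recur, report the averaged distribution and expanded fraction.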